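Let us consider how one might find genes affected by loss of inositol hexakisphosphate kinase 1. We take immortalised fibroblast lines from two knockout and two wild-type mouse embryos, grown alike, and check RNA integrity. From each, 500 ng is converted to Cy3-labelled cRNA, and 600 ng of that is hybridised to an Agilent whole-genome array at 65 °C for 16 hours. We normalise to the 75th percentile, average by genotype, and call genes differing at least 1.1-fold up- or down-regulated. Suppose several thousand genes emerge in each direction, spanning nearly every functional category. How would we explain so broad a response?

Before seeking a biological explanation, it helps to ask what this rule would report if the knockout did nothing. A 1.1-fold change is only about 0.14 on the log2 scale. With two lines per genotype, the standard deviation of the difference between genotype means equals the standard deviation between individual lines. Labelling and hybridisation alone might contribute roughly 0.1 to 0.2, and more for dim probes. At those values, about 17% to 49% of unchanged genes would cross the threshold, split between the two directions. Among 20,000 genes, that is roughly 3,000 to 10,000 calls. A twofold cutoff would exclude most such noise, but a 1.1-fold cutoff sits inside it.

The lines add further variation. Fibroblasts from different embryos, immortalised separately, can differ in sex, karyotype, p53 pathway status and growth rate. These differences move whole expression programmes, and two lines per group cannot average them away. Good RNA integrity and 75th-percentile normalisation remove neither this variation nor probe-level noise. IP6K1 could have wide effects through inositol pyrophosphate signalling, but any random list of thousands of genes would also span nearly every functional category.

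The breadth is therefore most likely the product of a threshold below the background variation, with some real changes buried in the lists, and it should not be presented as evidence of global regulation by IP6K1. The existing data allow a direct check: regroup the four arrays into two pairs, each containing one knockout and one wild type, and apply the same rule. Similarly long lists would show that the count says little about genotype. Candidates should then be chosen by removing near-background probes and using a moderated test with false discovery control and a larger threshold, such as twofold. The survivors need confirmation in additional lines or by restoring IP6K1 to the knockout cells.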